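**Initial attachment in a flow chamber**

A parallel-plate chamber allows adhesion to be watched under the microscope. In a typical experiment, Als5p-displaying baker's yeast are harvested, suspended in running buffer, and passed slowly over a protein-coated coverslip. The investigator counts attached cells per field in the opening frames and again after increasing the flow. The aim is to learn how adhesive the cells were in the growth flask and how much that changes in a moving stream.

The opening frames reflect everything that happened to the cells before they reached the chamber. Force is thought to cluster Als5p into high-avidity patches, and one centrifugation with mild resuspension can come close to doubling initial binding. Harvested cells may thus start high and show too small a response to flow. Seeing some response does not prove that they started at baseline.

The decisive measure is to load culture that has never been pelleted.

1. Grow the yeast in buffered medium, such as synthetic medium with 50 mM MOPS at pH 5.5. MES offers better buffering at this pH. Use matching medium to prime and run the chamber.
2. Determine density from a separate portion, discard that portion, and make any dilution gently with the same medium.
3. Suspend the cells with minimal swirling and load them slowly. Avoid narrow needles and passage through a pump head.
4. Count attachment during a short, fixed window at a fixed low flow rate, because the measurement itself applies force. Score aggregates consistently.
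5. Using fresh surfaces, compare untouched culture (U), culture pelleted and resuspended in its own medium (S), and culture treated like S and then vortexed for one minute at 2,500 rpm (V). Run each in triplicate from at least two cultures.
6. Report U as the starting adhesion, S/U as the effect of harvesting, and V/U as total inducibility. Measure the response to increased flow with untouched cells. Confirm that empty-vector and amyloid-impaired cells show no activation.

If imaging demands another buffer, first carry out the proposed transfer using the culture's own medium, which separates handling from chemistry. Accept it only when attachment agrees with U to the precision required. Reduced spin speeds and resting periods are unproven remedies.

Evidence for the size of the pelleting effect is narrow and comes from bead assays, so rely on the S/U obtained in your own chamber.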